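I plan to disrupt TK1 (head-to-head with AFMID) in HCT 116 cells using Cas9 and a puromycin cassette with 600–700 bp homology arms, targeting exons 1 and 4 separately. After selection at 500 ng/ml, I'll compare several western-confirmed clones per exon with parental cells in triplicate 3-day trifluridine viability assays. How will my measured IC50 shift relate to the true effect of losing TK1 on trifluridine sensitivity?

Let's draw the locus, with TK1 pointing one way, AFMID pointing the other, and their promoters close together. A cassette in exon 1 sits near that shared region and could alter AFMID expression. For this to mislead us, though, the AFMID change would itself have to shift trifluridine sensitivity substantially. AFMID encodes kynurenine formamidase, an enzyme of tryptophan breakdown with no established role in activating this drug. TK1 performs the first phosphorylation, on which both DNA incorporation and thymidylate synthase inhibition depend. We would expect that direct effect to dwarf any contribution from the neighbour. We also have exon 4, farther from the shared promoter, so agreement between the two targets would make a local cassette effect less plausible still.

Next we ask whether picking clones could create resistance. Puromycin acts on translation, and the resistance enzyme acetylates puromycin, so it offers no protection against a thymidine analogue. Individual clones can differ in growth rate, which matters in a 3-day assay, but TK1-null cells still make thymidylate de novo and should divide about normally. Ordinary clonal variation might move an IC50 by roughly twofold, whereas removing the main activating enzyme should move it by roughly tenfold or considerably more. Several western-confirmed clones at each of two sites make it unlikely that one odd clone or a residual protein drives the result.

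So we should see a large increase in IC50, similar for the exon 1 and exon 4 clones, and that shift should be a fair estimate of the true effect of losing TK1 under these assay conditions. We have no good reason to expect substantial inflation or masking. We should extend the doses into the high hundreds of micromolar to capture the knock-out curves, and report the knock-out to parental IC50 ratio, giving it as a lower bound if the clones never reach half inhibition.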